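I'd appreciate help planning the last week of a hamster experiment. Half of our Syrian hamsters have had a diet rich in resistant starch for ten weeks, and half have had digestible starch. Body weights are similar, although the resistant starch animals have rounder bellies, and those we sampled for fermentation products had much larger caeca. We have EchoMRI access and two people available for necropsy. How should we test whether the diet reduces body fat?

Build the test around fat pads weighed blind, because those larger caeca could distort the scan. In germ-free mice, EchoMRI appears to assign an unpredictable portion of the bulky caecal contents to fat. If that happens in your hamsters, it could hide a real fat loss. The evidence is narrow and does not cover hamsters or diet-induced enlargement, so the plan includes a check.

1. Name depot mass as the primary outcome now. Agree on anatomical boundaries for interscapular brown, inguinal white and visceral white fat, and give each animal a code.

2. Scan the hamsters alive if you want lean mass as a covariate. In mice, the caecum affects that reading fairly consistently across groups.

3. At the cull, have the first person record body mass, remove the caecum without spilling it and weigh it full. Do this out of the second person's sight, since its size reveals the diet.

4. Have the second person dissect and weigh the three depots, knowing only the code.

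5. Compare each depot in grams. To allow for animal size, fit depot mass = intercept + diet effect + slope × size. Use either lean mass or body mass minus full caecal mass, because total weight would count extra gut contents as a bigger hamster.

6. Plot scanned fat against the sum of the depots, marking the diets separately. If resistant starch animals read higher at a given depot mass, or spread more widely, suspect caecal interference.

7. Present the weights as an adiposity index, since some fat lies outside these pads.

There is no dependable shortcut through the scanner. Taking caecal weight off body weight changes nothing in the fat reading, and a standard deduction cannot handle an error that differs between animals. Rescanning opened carcasses can inflate readings in animals that had normal caeca. Should you end up with scans alone, say that they cannot establish equal fat mass.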